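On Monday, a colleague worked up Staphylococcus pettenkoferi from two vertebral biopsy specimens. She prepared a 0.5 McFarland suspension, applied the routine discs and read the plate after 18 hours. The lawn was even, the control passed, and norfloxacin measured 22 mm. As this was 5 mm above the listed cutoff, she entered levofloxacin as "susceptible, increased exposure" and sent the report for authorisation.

The bench work is sound, but the levofloxacin entry should be held until its minimum inhibitory concentration has been measured. The more telling comparison is with this species' usual zone of around 36 mm, which her isolate misses by 14 mm. Resistant S. pettenkoferi can shrink that far without crossing the 17 mm line shared by staphylococci, and a passing control cannot expose this. Few such isolates have been described, so the diameter only raises suspicion. A measured value above 1 mg/L, confirmed by a second method, should be reported as resistant.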